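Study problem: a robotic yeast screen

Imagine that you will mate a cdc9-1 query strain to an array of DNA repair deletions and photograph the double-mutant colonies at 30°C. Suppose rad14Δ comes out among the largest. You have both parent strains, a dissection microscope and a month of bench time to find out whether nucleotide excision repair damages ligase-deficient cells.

**1. Would confirming the growth settle the question?**

No. Dissect fresh tetrads and incubate them for three to five days at 25°C or 30°C to catch screening errors. However, this double mutant retains ligase at the restrictive temperature, even when made independently, and growth cannot reveal that.

**2. What else should you do?**

Grow wild type, cdc9-1 and your scored isolates to mid-log phase at 25°C. Shift samples for three hours to 35°C and separately to 30°C, then immunoblot ligase with a loading control. Also test a second dedicated pathway gene, RAD2. Its deletion does not rescue cdc9-1, which weighs against the pathway explanation.

**3. Are these checks sure to explain the rescue?**

They are not. Blots detect retention without explaining it, and they miss bypass suppressors. Add-back, backcrossing and sequencing the allele are sensible first attempts at finding the cause. Reserve a pathway claim for cases with depleted protein, a second rescuing deletion and reversal by add-back. If your isolates have extra ligase, report rescue associated with restored protein.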